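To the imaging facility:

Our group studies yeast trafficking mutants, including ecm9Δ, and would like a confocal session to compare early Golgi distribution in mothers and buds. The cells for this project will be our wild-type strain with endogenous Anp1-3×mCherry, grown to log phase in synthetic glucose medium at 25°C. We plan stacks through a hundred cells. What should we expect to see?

Thanks for the details. A large label on a working enzyme always makes us pause, since it can take away a little activity, and a second defect can turn that into a serious loss. That is probably why Anp1 and Mnn9 resist tagging in ecm9Δ, although it grows normally. Both are also depleted from that mutant's Golgi, so work there calls for a marker outside the pathway, such as Yol107w.

Those failures require impaired glycosylation or recycling, however, and your cells are wild type. They tolerate the fusion and keep the enzyme in place.

Expect distinct red puncta scattered through the cytoplasm of mothers and growing buds, since this yeast's cisternae are unstacked. Anp1 is a reasonable marker for your comparison. Bring the strain as planned, and we'll collect whole-cell stacks and count the puncta on each side of the neck.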